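Picture a tube in which half the β-catenin gets tagged with ubiquitin before you add any APC, the protein that stimulates tagging. The best APC can now manage is a doubling, so it looks unimpressive. Partly inhibit the kinase that drives the reaction, and its large contribution appears. Whenever you run a process flat out, the end product can understate how much a component matters.

Now let's move to an animal.

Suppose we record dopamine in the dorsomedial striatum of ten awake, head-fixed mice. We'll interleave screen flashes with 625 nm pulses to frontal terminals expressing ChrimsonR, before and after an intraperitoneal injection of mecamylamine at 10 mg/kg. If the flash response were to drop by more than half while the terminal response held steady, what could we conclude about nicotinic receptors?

It's tempting to say that the drug worked and cortex bypasses those receptors. But which input is running flat out? Our light pulses resemble the unrestrained kinase, and the dopamine peak resembles the tagged protein. The receptors left unblocked may suffice for such a volley, though not for a flash. That explanation hasn't been tested, but it warns us that we could dismiss a major pathway.

And we would. Systemic mecamylamine at this dose can spare the optogenetic response, yet local infusion removes about 60% of it. The visual response doesn't validate the dose for another trigger.

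In the tube, you ease the drive. Here you can't assume that will help, so change the delivery. Use an optofluid cannula to infuse 1.2 µg in 0.6 µL over ten minutes, right where you record. Express each peak as a percentage of baseline, and compare it with saline infusion in the same mouse before concluding anything about dependence.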